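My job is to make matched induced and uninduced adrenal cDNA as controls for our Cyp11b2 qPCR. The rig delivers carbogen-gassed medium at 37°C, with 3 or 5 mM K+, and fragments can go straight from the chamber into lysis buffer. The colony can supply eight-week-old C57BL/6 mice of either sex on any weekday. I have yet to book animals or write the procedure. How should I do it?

RNA decay would be the usual concern, but immediate lysis covers that. The open choice is the donor, and the whole product depends on its tissue responding after removal. Animals that handle a stimulus equally well in life can yield explants that behave differently, so I can't choose from physiology alone.

Dietary potassium raises aldosterone in both sexes, which would tempt me to take whichever mice are spare. Yet male fragments, as far as the sparse evidence goes, don't induce Cyp11b2 after 90 minutes at 5 mM, for reasons unknown. I'd have two equivalent tubes, and everyone using them would blame their qPCR.

I'll book females, which give roughly a doubling. They'll get chow below 0.02% potassium overnight, a step I'm keeping without proof that it's needed. I'll trim and quarter the glands and perifuse at 0.15 mL/min, holding them at 3 mM for the protocol's first 90 minutes. One gland per mouse then gets 5 mM for another 90. I'll aliquot the cDNA once the pairs differ by about one normalized cycle.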